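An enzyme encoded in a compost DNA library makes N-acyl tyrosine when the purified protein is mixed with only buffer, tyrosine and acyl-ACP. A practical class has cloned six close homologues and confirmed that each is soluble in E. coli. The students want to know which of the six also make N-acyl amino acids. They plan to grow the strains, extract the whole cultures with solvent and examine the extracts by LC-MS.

1. For which enzymes is a screen of living cultures particularly liable to mislead?

It can miss adenylating enzymes, such as GH3-like proteins, that activate free fatty acid with ATP. A shortage of free acid in E. coli is a plausible but unproven explanation. These enzymes are best tried first in crude lysate containing ATP, Mg²⁺, the amino acid and detergent-dispersed fatty acid. A non-hydroxylated acid should be included even if the mature lipid has a 3-hydroxy chain.

2. Does that concern extend to the compost enzymes?

It does not. Their characterised relative works with acyl-ACP and no ATP, so it transfers a chain that is already activated. Growing E. coli supplies this donor as it builds its membranes, and such enzymes can usually be screened in cells.

3. How should the class proceed?

They should extract the cultures as planned, alongside an empty-vector culture. They can calculate each product's neutral mass as fatty acid plus amino acid minus 18.011, search for the corresponding ions, and use fragmentation to confirm peaks missing from the control.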